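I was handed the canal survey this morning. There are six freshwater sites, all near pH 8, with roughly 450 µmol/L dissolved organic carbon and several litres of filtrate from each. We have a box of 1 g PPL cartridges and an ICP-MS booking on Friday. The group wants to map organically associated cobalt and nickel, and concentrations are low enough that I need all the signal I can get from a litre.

I should acidify to a measured pH of 2 with trace-metal-grade HCl before loading. My instinct is to leave the complexes undisturbed, but an intact complex is no use to me in the waste bottle, and that is where most charged ligands go at pH 8.

What counts is the gain in retained carbon multiplied by the change in metal per carbon. Protonation should give me about four times the carbon. Cobalt per carbon hardly moves, so I expect fourfold more cobalt. Nickel partly dissociates but should still roughly double. If these sites were mid-estuarine, I could not count on that nickel gain.

I will condition with methanol and 0.01 M HCl, pass a litre through slowly, rinse with two cartridge volumes of the same acid, dry under nitrogen and elute with 6 mL methanol.

The evidence for those factors is narrow, so one site gets replicates and blanks at both pH values first. My map will say "extractable by PPL at pH 2", because a bigger yield cannot tell me that the original complexes survived.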